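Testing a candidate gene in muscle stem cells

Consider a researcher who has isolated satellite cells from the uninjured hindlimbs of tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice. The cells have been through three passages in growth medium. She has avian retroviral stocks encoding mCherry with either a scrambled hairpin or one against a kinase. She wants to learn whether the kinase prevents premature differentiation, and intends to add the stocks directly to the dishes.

Delivery needs special thought when a gene is being tested for maintaining quiescence, since provoking division to assist infection destroys that state. Three daily tail-vein doses of concentrated RCAS can then label enough cells in undamaged muscle, leaving controls over 95% Pax7+ and under 5% MyoD+ at three weeks. That approach succeeds inconsistently across laboratories and should be checked in a few mice first.

Cells at their third passage, however, are already proliferating myoblasts, and this question concerns differentiation. Direct infection is therefore appropriate.

Plate the cells at equal, low density and add targeting or scrambled virus to parallel dishes. Allow several days for expression, keeping the cultures subconfluent, and confirm depletion of the kinase. Fix the cells and stain for myogenin and myosin heavy chain. For each marker, divide the nuclei in marker-positive mCherry+ cells by the nuclei in all mCherry+ cells. Repeat with cultures from separate mice.

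A higher fraction after knockdown suggests that the kinase restrains differentiation. Widespread MyoD in the controls is normal for myoblasts and requires no change of plan.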